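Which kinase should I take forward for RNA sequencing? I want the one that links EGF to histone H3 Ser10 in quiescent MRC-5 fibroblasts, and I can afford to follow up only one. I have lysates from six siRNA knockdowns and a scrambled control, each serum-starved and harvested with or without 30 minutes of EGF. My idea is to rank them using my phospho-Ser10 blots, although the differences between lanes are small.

Hold off ranking, because those differences may be noise. EGF's detectable effect in starved fibroblasts falls on tails also dimethylated at lysine 9, which many phospho-Ser10 antibodies overlook. Reblot for H3K9me2S10ph beside your current antibody, first verifying that the new reagent binds the dual peptide but neither singly modified nor unmodified peptides. Normalize to total H3 and calculate EGF over vehicle for each siRNA. Pursue the knockdown that removes the rise, probably MSK2 if included. Not every lab sees this pattern, so confirm it in your scrambled control first.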